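Dear student,

Finding a protein in most sperm precursors a week after inducing deletion of its gene, you might decide that the deletion worked poorly. Yet if those mouse cells need the gene, the ones that lost it may already have died. You would be examining the escapees, and missing a loss that was obvious days earlier.

Pupil recordings can be misread too. Looking at a motion illusion can briefly narrow the pupil, which then widens again. Someone who throws away the opening second as a light reflex sees only the widening, and reports dilation. Both observers take the aftermath for the response. Now consider your project.

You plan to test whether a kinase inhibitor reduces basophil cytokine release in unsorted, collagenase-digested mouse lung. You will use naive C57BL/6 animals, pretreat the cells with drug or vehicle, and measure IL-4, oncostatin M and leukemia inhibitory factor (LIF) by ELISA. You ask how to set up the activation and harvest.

You too will start a process and inspect it afterwards, and the longer the gap, the more chance a difference has to disappear. Your stimulus corresponds to the deletion or the image, and your harvest to the late tissue sample or trimmed trace. Here the vulnerable signal is LIF, which can stand above control at 3 hours and no longer at 24. With no induction left in the vehicle wells, an effective inhibitor would seem to do nothing to it. The reason is unknown, so don't infer cell death from my first example.

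Antibody choice is something you simply have to be told. Anti-CD200R3 (Ba13) at 1 µg/mL can leave all three cytokines flat, although lung basophils carry the transcript. Anti-FcεRIα (MAR-1) can induce all three without priming.

Plate a million cells per well, add MAR-1 at 1 µg/mL, and harvest at 3 hours, when spontaneous release is lower. Results elsewhere are mixed, so before using any inhibitor, confirm that each cytokine rises above isotype and unstimulated wells.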